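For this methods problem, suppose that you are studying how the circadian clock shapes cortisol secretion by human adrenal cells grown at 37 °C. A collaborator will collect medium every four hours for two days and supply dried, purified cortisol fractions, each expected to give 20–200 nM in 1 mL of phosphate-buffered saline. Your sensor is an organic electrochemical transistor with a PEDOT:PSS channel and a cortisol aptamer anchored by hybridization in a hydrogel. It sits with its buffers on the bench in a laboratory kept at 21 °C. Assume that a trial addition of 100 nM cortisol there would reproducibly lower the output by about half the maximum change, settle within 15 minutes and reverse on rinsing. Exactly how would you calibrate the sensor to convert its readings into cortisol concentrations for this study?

Should I calibrate at 37 °C because the cells grow there? Temperature affects aptamer binding, and warming could loosen the hybridized anchor. But the sensor never meets the culture, only dried fractions redissolved at the bench, so 21 °C is the relevant temperature.

Do I need standards in culture medium? Proteins and other steroids could disturb the response, but these fractions are purified. The transistor does respond to ions, so samples and standards should share one batch of phosphate-buffered saline.

Could measuring use up the sensor? If cortisol displaced the aptamer from its anchor, or rinsing washed it away, successive responses would shrink. The trial response is reproducible and reversible, which argues against both and supports reusing one device.

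Is the range suitable? With simple binding and a midpoint near 100 nM, I expect 20/(100 + 20), or 17%, of the maximum change at 20 nM, and 200/(100 + 200), or 67%, at 200 nM. That calls for a curved fit but no dilution.

What would I do, then? I would run an ordinary calibration at 21 °C on the device used for the samples, holding gate and drain voltages fixed. I would prepare three independent series of 0, 10, 20, 50, 100, 200, 400 and 1,000 nM cortisol in the saline. For each standard, I would record a stable buffer baseline, add the solution, read the current at 15 minutes and rinse back to baseline.

How do readings become concentrations? I would fit the blank-corrected fractional current decrease, R, to R = Rmax × C/(K + C), where Rmax is the maximum response and K is the midpoint concentration. Each fraction, dissolved in 1 mL and read identically, then gives C = K × R/(Rmax − R). Multiplying by 1 mL gives the cortisol recovered from that collection.

I am confident that this room-temperature buffer calibration will cover the expected 20–200 nM.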